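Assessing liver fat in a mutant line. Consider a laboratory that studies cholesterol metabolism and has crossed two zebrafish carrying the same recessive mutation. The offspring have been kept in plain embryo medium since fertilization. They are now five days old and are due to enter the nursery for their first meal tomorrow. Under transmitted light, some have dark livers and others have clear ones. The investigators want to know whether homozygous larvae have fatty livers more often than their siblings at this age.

Standard practice is to score the larvae at the age of interest, although this can mislead when they have just come off a high-cholesterol diet. In such animals, opacity takes about 48 hours without food to show consistently, and earlier scoring may overlook as many as a third of responders. Dietary experiments therefore need a two-day fast before imaging.

These larvae, however, have never eaten. They have lived on yolk, so there is no feeding period to end and no dietary response to bring out. Holding them for two more days would change the developmental stage and introduce starvation as the yolk runs out. They should be scored on day 5 in the ordinary way.

1. Take a sample from the clutch without selecting by appearance, and anesthetize the larvae.
2. Lay each on its side in the same orientation. Photograph it by transmitted light, holding the lamp setting, exposure and white balance constant.
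3. Record whether the liver is dark before the genotype is known.
4. Calculate the opacity ratio as mean liver gray value divided by mean adjacent muscle gray value. Exclude residual yolk from both outlines. A darker liver gives a lower ratio.
5. Keep each larva identifiable and genotype it. For a subset, use tail tissue for genotyping and fix the body for Oil Red O staining.
6. Compare the frequency of dark livers and the ratios between homozygotes and their siblings, and repeat with independent clutches.

The stain matters in an unfamiliar mutant. Lipid droplets darken a liver by scattering light, but tissue damage can also alter its transparency. If opacity and lipid staining both follow genotype, the result supports steatosis in unfed five-day-old mutants. Identifying the stored lipid, or showing inflammation or fibrosis, requires separate assays.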